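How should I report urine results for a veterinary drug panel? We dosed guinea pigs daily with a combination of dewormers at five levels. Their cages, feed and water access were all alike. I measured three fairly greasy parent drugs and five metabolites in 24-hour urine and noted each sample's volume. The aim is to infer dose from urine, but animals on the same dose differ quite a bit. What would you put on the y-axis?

I would plot concentration unless amount excreted proves better for a particular analyte.

It is natural to blame that spread on watery versus concentrated urine and multiply by volume. With matched husbandry and whole-day samples, however, much of that variation has probably averaged out. Lipophilic drug concentrations may barely follow urine flow anyway, so you would mostly be multiplying by noise. In rats, conversion can weaken most of a mixed panel, and even polar metabolites may lose or improve by mere hundredths in R². The evidence is slim, and those sizes may not carry over to guinea pigs.

To find out, first check whether dose affects volume, which would make conversion change the signal. Then take logs of detected concentrations and their volumes, subtract each dose group's means, and regress the concentration residuals on the volume residuals. Pure dilution gives −1, and you need less than −0.5 to reduce log-scale scatter at all. Confirm any R² advantage by bootstrapping animals within groups.

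For a mass balance, use amounts whatever the fit.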